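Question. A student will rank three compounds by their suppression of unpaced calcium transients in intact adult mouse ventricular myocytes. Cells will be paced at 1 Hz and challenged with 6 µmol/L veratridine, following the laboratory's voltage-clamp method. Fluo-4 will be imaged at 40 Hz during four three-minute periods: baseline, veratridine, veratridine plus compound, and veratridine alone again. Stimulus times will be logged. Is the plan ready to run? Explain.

Model answer. A natural concern is that fading activity could mimic suppression, but the final period tests this by showing whether events return.

The weaker link is that the strength of the challenge was established with key variables held constant, and those variables will now be free to drift. Under such a change, a minor imbalance can be added to itself many times over. The dose that destabilizes the system may be far below the dose that modifies much of its target.

Whole-cell clamp controls both voltage and internal sodium. In the student's cells, a few persistently open channels probably prolong each depolarization and raise sodium, so that exchange favors calcium gain. At 6 µmol/L, the cells can be expected to enter irreversible overload. All three compounds could appear ineffective, or dying cells could fall silent, and neither outcome would permit a ranking.

The plan therefore needs a dose pilot. Channel-level potency can overstate the requirement a hundredfold or more, and about 20 nmol/L can produce extra transients within minutes in this preparation. Because support for that value is limited, the student should start there in cells with regular baselines, and count peaks that match no stimulus during the final 50 seconds of each period. Continued regular beating calls for a small increase, and progression toward hypercontracture calls for a decrease. Compound testing should begin once one concentration sustains extra events without loss of the cell through all nine minutes of veratridine exposure.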